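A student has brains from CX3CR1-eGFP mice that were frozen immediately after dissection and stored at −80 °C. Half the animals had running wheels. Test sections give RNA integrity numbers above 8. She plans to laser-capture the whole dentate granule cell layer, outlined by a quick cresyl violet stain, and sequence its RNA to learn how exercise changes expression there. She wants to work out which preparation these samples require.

A hasty answer would reject these brains because they are fresh-frozen reporter tissue, wasting a usable cohort. The right preparation follows from how the data are produced.

Reads come from RNA in whatever the operator selects. The preparation must therefore preserve two things: the RNA and the contrast that guides selection.

When that contrast is native, soluble eGFP, the requirements conflict. Plain freezing usually leaves weak fluorescence, while aldehyde fixation reduces RNA yield and quality. That is when sucrose perfusion and an overnight sucrose soak, before freezing and without fixative, are worthwhile.

Here the contrast comes from cresyl violet in a densely packed anatomical layer. The same outline would be drawn if all the eGFP vanished. Only RNA preservation remains to be satisfied, and immediate freezing has already achieved it.

She should proceed with the standard fresh-frozen workflow. She cuts cryosections, places them in 70% ethanol, stains briefly with alcoholic cresyl violet, dehydrates through graded ethanol and xylene, and dries them. She then captures the layer, extracts its RNA and checks integrity before making libraries.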